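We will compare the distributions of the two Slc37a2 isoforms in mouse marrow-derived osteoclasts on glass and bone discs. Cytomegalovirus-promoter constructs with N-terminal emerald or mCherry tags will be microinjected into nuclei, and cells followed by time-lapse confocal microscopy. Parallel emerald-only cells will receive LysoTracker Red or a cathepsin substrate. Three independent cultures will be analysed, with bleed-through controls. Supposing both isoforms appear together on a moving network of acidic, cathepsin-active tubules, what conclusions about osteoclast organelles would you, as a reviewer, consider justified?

I first ask what the comparisons hold constant. The two isoforms share a cell, a promoter and an injection, and bleed-through is controlled. Their tags differ, and mCherry survives acid and proteolysis better than emerald, so cleaved red protein could mark lysosomal lumens misleadingly. That would matter most for red-only puncta, and is a less persuasive explanation for two labels travelling together along tubules. I take the emerald-only cells to carry the emerald-tagged transporter alone, which reasonably links that compartment to acidity and cathepsin activity.

Could overexpression create the tubules? Both the dual-labelled and the probe-loaded cells express a construct, so their agreement would not cancel that error. But the protein would have to generate an extended, motile network that remains acidic and proteolytic. Excess tagged transporter more typically causes endoplasmic reticulum retention, swollen vacuoles or clumps, whereas lysosomal tubules are drawn out by microtubule motors and are well established in the macrophage lineage from which osteoclasts arise. I find altered tubule length or abundance plausible, but wholesale creation unlikely. Uninjected neighbours in the probe-loaded dishes will also be stained, so the authors can show native morphology without another experiment.

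I also wonder whether glass represents bone, since osteoclasts form a true ruffled border only on a resorbable surface. Including bone discs addresses that, provided the network is seen there too.

I would accept that both tagged isoforms occupy a shared, dynamic, tubular compartment with the properties of late endosomes or lysosome-related organelles, and that this most likely reflects a real feature of osteoclasts. I would want tubule abundance and dimensions described as measurements in expressing cells unless the neighbours match. I would not yet accept that the tubules are secretory lysosomes feeding the ruffled border, that Slc37a2 builds them, or that the isoforms are functionally equivalent, because those claims need evidence of fusion or loss-of-function experiments.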